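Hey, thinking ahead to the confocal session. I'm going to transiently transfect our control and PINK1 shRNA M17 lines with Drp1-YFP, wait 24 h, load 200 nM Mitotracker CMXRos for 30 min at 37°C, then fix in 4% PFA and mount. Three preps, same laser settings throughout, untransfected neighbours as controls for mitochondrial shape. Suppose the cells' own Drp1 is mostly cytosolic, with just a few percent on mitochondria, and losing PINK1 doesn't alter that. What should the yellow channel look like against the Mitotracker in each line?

What you see will depend on the contrast between bound and free Drp1. As a rough estimate, a 1 pL cell with 0.5 µM Drp1 holds 300,000 molecules. Putting 3% on mitochondria gives about a hundred foci of a hundred molecules each, against some 30 to 60 free molecules per confocal volume. At native levels, you could therefore see small spots over a substantial haze.

Transient expression may add several times the native amount without adding receptors such as Mff. With five to ten times more free protein and limited docking sites, those spots would fade into the background. The brightest cells may also form clumps or have altered mitochondria, because Drp1 self-assembles at high concentration. That limits which cells are worth scoring, but gives no reason to expect wholesale recruitment in either line.

The tag could also encourage clustering, since ordinary YFP dimerises weakly and Drp1 oligomers bring tags together. However, YFP's dissociation constant is roughly 100 µM, compared with a likely few micromolar of fusion protein. It might stabilise existing assemblies, but is unlikely to pull most of the protein out of solution at modest expression, and it would act in both lines.

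I would expect both lines to show a mainly diffuse yellow cytoplasm with a darker nucleus, plus some small puncta on Mitotracker-labelled tubules, tips and constrictions, clearest in dim cells. The yellow should not trace the network, and haze overlapping red is not evidence of recruitment. The knockdown mitochondria may be shorter or stain more weakly, since CMXRos uptake depends on membrane potential, but the yellow distribution should be essentially the same. Compare cells of similar, low YFP brightness, and scan sequentially with a YFP window of about 520 to 550 nm to keep the red signal out.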